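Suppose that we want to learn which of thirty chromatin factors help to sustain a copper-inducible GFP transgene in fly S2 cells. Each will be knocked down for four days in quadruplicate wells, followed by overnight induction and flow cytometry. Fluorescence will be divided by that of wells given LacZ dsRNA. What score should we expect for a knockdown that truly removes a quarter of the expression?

Every score here rests on one reference, and that reference has itself been treated. Whenever a reference treatment moves the readout in the same direction as the test, their shared effect disappears from the comparison. Immunologists meet this with a supposedly inactive DNA strand used as the control for a receptor blocker. At high doses it too dampens the cells' response, making the blocker look weaker.

Although flies lack the bacterial LacZ gene, its dsRNA can lower reporter expression, possibly through just one short match to a host transcript. If it left 75% of normal signal, our knockdown would score 0.75/0.75, or 1, and a real regulator would be dismissed.

We can therefore expect 0.75 only if the control is neutral. Evidence for such bias is thin and supplies no typical size, so measure it before reading "same as LacZ" as "no effect". Put untreated wells and a second, unrelated control dsRNA on each plate, induce everything identically, and estimate each control's ratio to untreated cells across independent experiments. If LacZ alone is low, replace it and score the thirty factors against the validated control.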